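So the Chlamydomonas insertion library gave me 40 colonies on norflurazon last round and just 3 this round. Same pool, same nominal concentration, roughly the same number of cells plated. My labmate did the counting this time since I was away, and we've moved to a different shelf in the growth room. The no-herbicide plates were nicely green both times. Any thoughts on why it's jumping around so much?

My best bet is the new shelf. Norflurazon blocks carotenoid synthesis, so killing depends strongly on light, and a brighter spot can wipe out marginally resistant clones while the controls stay green. A drop from 40 to 3 is far beyond sampling noise.

In order, I'd consider:

1. The light changed. Measure it at plate level on both shelves, along with temperature, then move back or shade to match. Keep plates unstacked.
2. The scoring changed. Your labmate may have counted earlier or skipped small, pale colonies. Recount the plates or photos, and agree on a day and criteria.
3. The effective dose changed. Stock age or uneven mixing matters near the killing threshold, so make fresh stock and mix it well into agar cooled to about 55 °C.
4. The pool drifted, if it was kept growing between rounds. A lawn wouldn't reveal lost clones, so return to the earliest stock.

After recounting, the quickest test is to plate one culture on one batch of plates and split them between the shelves, three each. Spot the parent and a few earlier hits alongside. If only the old shelf gives high counts, you have your answer. If both are low, try half, normal and double doses of fresh herbicide.

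Keep the three new colonies, as they may be your most resistant mutants.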